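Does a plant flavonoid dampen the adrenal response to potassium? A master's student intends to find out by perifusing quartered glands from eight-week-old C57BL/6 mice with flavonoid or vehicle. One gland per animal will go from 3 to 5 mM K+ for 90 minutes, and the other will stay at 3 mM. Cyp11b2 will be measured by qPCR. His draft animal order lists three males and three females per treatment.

**1. Which change to the order matters most, and why?**

He should start with six females per treatment. This stimulus roughly doubles Cyp11b2 in female fragments, but male fragments are expected to remain near baseline. Averaging the sexes could halve the apparent response and add scatter, hiding real inhibition.

**2. How should he prepare the animals and measure the effect?**

He should feed chow with under 0.02% potassium overnight, a step in the working protocol whose necessity remains untested. For each mouse, he subtracts the resting gland's reference-normalized Ct from the stimulated gland's to obtain ΔΔCt, giving a fold change of 2^(−ΔΔCt). Vehicle should yield a ΔΔCt near −1, and an added 10 nM tacrolimus group should be near zero. Once those controls work, he can compare flavonoid with vehicle on the ΔΔCt scale.

**3. What if his committee also wants male data?**

The evidence on males is slight, and stronger or longer stimulation might succeed. He should first find conditions that induce their transcript, running females as positive controls, and then analyze each sex separately.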